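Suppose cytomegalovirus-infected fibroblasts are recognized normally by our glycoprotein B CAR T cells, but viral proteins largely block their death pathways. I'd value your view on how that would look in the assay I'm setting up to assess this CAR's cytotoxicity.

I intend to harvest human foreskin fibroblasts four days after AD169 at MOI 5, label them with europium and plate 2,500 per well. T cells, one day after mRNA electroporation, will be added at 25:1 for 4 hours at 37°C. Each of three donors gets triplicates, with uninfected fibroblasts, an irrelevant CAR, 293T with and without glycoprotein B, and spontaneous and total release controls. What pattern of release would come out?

By day four, your infected fibroblast is swollen, displays glycoprotein B and has accumulated its viral death inhibitors. It is then detached, loaded with label and washed, which a late-infected cell may tolerate less well than an uninfected one. Its intracellular inhibitors survive that handling, but it may leak more. This would obscure the result if spontaneous release exceeded roughly 30% of total. Gentle handling and separate spontaneous and total values for each target should keep that manageable.

Within the first hour or so, T cells near their peak CAR expression engage it and deliver perforin and granzymes. The fibroblast repairs the pores, and the granzymes meet blocked death pathways, so its membrane stays closed and the label stays inside. Repeated hits at 25:1 could rupture some cells directly, but that is more likely to add a little release than to restore efficient killing.

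At four hours, could it simply be dying slowly? For that to mislead you, most targets would have to be committed to death yet still intact. Granule-mediated killing normally gives substantial release within this window, and under your assumption the commitment itself is largely blocked. Some may die later, so the result describes resistance to rapid killing, but timing is unlikely to be the main explanation.

I would expect low specific release from infected fibroblasts, at or slightly above both the irrelevant CAR and the uninfected fibroblasts, which lack antigen. The glycoprotein B 293T cells should release clearly more with your CAR, roughly tens of percent, while parental 293T and irrelevant CAR wells stay near background. Donors should vary in magnitude but share that pattern. Because failed recognition would look the same by release alone, add CD107a or interferon-gamma against infected targets, which should be clearly positive.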